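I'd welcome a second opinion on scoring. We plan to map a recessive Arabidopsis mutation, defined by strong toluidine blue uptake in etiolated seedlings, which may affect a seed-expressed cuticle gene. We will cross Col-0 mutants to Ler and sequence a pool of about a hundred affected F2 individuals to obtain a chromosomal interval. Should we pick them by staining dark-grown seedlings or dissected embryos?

You would be scoring late for a gene that might act early, and a late symptom cannot reveal when the trouble started. A cuticle can exclude dye in the embryo yet leak after germination, perhaps from the strain of expansion. Anyone claiming a defect in seed development therefore has to stain fully expanded, immature embryos.

Your mutant may well be one that fails late, but that cannot move its map position. The dye only has to identify homozygotes, and the seedling phenotype is the one that defines your mutation.

Use seedlings. Give the stratified F2 seeds six hours of light and four dark days, flood for one minute with 0.05% toluidine blue and 0.4% Tween 20, rinse gently, and pool the clearly blue individuals for sequencing.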